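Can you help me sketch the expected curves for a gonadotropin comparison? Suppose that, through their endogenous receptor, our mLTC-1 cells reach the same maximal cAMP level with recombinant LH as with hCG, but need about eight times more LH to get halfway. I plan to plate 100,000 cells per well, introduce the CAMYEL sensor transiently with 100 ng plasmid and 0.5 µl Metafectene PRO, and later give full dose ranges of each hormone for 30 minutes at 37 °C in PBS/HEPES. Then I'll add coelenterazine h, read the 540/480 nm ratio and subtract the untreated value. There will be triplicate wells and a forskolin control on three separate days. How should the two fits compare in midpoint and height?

CAMYEL is commonly used in readily transfected lines, often alongside an overexpressed receptor. The method relies on enough sensor to give measurable light, a working receptor in the same cells, and cAMP changes within the sensor's range. mLTC-1 cells may transfect less efficiently, but they carry their own receptor and respond strongly through cAMP. Untransfected cells emit essentially no light, so modest efficiency mainly adds noise without diluting the ratio.

Transfection could nevertheless alter the response, through lipid stress or binding of cAMP by the sensor. Both hormones act on the same receptor in identically transfected cells, so such effects should move both curves together. Erasing an eightfold difference would require a large, hormone-selective change, and there is little reason to expect one from this routine transfection.

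The sensor could also saturate before cAMP reaches its maximum, flattening the tops and pulling the apparent midpoints leftward. With equal true maxima and similarly shaped curves, that compression would affect both hormones alike and largely preserve their separation. It is also less likely without a phosphodiesterase inhibitor. A forskolin response exceeding the hormone plateaus would confirm spare range.

The sketch should show two roughly parallel sigmoids of equal amplitude, with the LH midpoint about eightfold higher in concentration, or 0.9 log units to the right of hCG. Absolute EC50 values may differ somewhat from those obtained with another cAMP assay. Because cAMP binding reduces energy transfer in CAMYEL, the 540/480 ratio minus the untreated value will run downward from zero to the same negative plateau for both hormones. Reversing the sign gives conventional rising curves of equal height, with hCG more potent and LH equally efficacious.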